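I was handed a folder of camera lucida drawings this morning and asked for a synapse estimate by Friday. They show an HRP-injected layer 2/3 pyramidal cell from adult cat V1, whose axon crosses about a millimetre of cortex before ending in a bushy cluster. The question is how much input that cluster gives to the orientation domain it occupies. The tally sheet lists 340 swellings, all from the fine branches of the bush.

A rushed answer would run high if it treated beads on the long approach as synapses, since only about half of those are, and the rest have mitochondria without vesicles. I would multiply any such beads by about 0.55. Are there any in my tally? No, all 340 come from the cluster itself, where practically every bouton is synaptic. Discounting them would just lose real contacts. I'll take one synapse per swelling as usual and report about 340 for this cluster, noting that it is a light-microscope estimate.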